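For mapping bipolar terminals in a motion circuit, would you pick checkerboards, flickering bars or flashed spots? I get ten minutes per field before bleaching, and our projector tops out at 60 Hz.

I'd use flickering bars. Bipolar receptive fields are small, so a few one-dimensional maps capture most of what you need, and bars drive the terminals much harder than small checks. Your 60 Hz projector is plenty, since the indicator and scan rate will probably limit you first.

Assuming mouse retina, start with adjacent 20 µm bars, each independently black or white, updating at 20 Hz so that every pattern lasts exactly three frames. Cover the field plus about 150 µm on each side. Allow 30 seconds for adaptation to the laser and mean gray, then run three minutes each at two orthogonal orientations, interleaved in one-minute blocks so that bleaching affects both equally. Align one orientation across the motion axis you care about. Spend two minutes on moving bars and one on light steps, split between the start and end to measure rundown. That leaves a little slack.

Scan a small field at 30 Hz or faster if you want to compare kinetics, preferably with iGluSnFR, since calcium indicators blur timing differences. Keep ROIs small, because merging terminals inflates apparent width. Detrend each trace, reverse correlate it with the stimulus, and fit the center position, width, latency and surround. Record the actual stimulus times with a photodiode, because dropped frames can ruin an otherwise good map.

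If you're after the source of direction selectivity, plot width, elongation and surround, as well as kinetics, against terminal position along the preferred axis. Spatial differences change response timing during motion, so even inputs with identical kinetics could sum to a tuned response, which the postsynaptic cell's noise map may not reveal. How often real circuits do this is unknown, so check whether your fits predict the moving bar responses.

Checkerboards are better if you need irregular two-dimensional shapes or suspect that an ROI mixes several cells, but ten minutes is often marginal for dim terminals. With bright labeling, try 30 to 40 µm checks at 5 to 10 Hz. Bars at five orientations with back projection are a good compromise for shape. Flashed spots are best for polarity, transience and surround strength, using diameters from about 25 to 600 µm, but they are slow for mapping position.

On your first field, compute maps separately from each half of the data. If they disagree, go to 40 µm bars at 10 Hz, and if that fails, flash single bars in random order.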